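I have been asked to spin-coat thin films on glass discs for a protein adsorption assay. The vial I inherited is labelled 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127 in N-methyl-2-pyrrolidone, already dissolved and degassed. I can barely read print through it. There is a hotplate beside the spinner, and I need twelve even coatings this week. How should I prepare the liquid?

The hotplate won't help me, because heat drives this composition apart, and it is already two-phase at 20 °C. Using a spinner changes none of that. I'll put the capped vial at about −16 °C, then let it drift back to room temperature and no higher. It should come back clear, even if it gels in the cold, and demixing should be sluggish enough for me to spin straight away onto unheated discs. The timings are uncertain, so I'll try one night, extend it if haze persists, and time how long a spare portion stays transparent.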